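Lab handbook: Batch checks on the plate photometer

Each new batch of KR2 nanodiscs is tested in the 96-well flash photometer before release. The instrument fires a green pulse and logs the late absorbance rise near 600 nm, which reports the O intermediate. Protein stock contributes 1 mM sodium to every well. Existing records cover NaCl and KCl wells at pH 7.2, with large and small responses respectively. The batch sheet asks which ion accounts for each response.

1. Fill three sets of wells with 109 mM NaCl, KCl or N-methyl-D-glucamine (NMG) chloride, at final concentration. KR2 pumps potassium weakly, so only the non-transported NMG provides a baseline.

2. Add equal protein stock and match the pH without NaOH or KOH. This keeps carried-over sodium and ionic strength alike, and keeps the baseline free of potassium.

3. Enter the KCl reading minus the NMG reading as the potassium response. At this pH, carried-over sodium alone is barely detectable, so blaming it for the whole KCl reading exaggerates its role.

4. Include a row in which KCl progressively replaces NMG. Experience elsewhere is mixed and nanodiscs may behave differently, so confirm that the signal climbs with potassium.

5. Never enter "proton pumping" for a flat well. The visibility of O depends on conditions such as pH, even when transport hardly changes.

6. Refer transport claims for voltage-clamp testing of the same construct, with varied intracellular cations and pH. Absorbance alone cannot show that an ion crossed a membrane.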